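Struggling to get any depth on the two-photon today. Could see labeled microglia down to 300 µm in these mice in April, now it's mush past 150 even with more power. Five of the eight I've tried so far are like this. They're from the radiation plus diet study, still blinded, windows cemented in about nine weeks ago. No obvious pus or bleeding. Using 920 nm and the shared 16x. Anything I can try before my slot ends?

My best bet is thickened dura or bone regrowth under the windows, which is common by nine weeks. If the other three still image well today, the microscope is probably fine. I'd use the remaining time like this:

1. Clean the coverslip and the objective with lens tissue and the approved cleaner, since shared lenses pick up oil and gel. Use fresh water, check for bubbles, and make sure the well isn't leaking.
2. Put a good mouse back on at April's settings. If it reaches 300 µm, the problem lies with the five preparations. This is your quickest deciding test.
3. Inspect a bad window under the stereoscope. Regrown bone forms whitish patches advancing from the edge, while thick dura looks like a haze, often with fine new vessels.
4. Take a quick stack down from the glass, collecting second harmonic signal at 460 nm if you have a blue channel. A thicker bright layer than in a good mouse confirms dura or bone. Otherwise, compare the distance from the glass to the first microglia.
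5. Level the window to the objective and choose the clearest central patch, away from large vessels. Check that the cement rim isn't blocking the wide 16x nose or clipping the beam.
6. If the good mouse is now poor too, check power after the objective, mode locking, dispersion compensation and beam expander settings, which another user may have changed.

Don't keep raising the power, because it won't fix blur and heating can activate microglia. Average more frames and collect the top 100 to 150 µm in every mouse, so you have matched depths.

Regrowth won't be fixable today. Replacing windows can work if your protocol allows it, but it disturbs microglia. For the next cohort, a stacked glass plug resting on the dura helps limit regrowth. Score window quality and set exclusion rules while you're still blinded, since treatment could affect clouding, and blur can make microglia look less ramified.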